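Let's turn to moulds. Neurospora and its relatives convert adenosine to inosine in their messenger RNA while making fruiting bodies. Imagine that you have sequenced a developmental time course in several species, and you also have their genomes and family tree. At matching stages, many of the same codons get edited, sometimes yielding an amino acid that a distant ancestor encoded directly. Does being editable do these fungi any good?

Don't dismiss those edits as repairs, because useful editing needs a tolerable G too. Ask what worthless editability predicts. Identify ancestral sites without your test species. Assuming weak sites prefer A, multiply their recoding-to-silent ratio by the number of strong silent sites. That caps the strong recoding sites preferring A. Give those the background nonsynonymous A-to-G rate, give the remainder the synonymous rate, and add up the expected substitutions. Significantly fewer suggests adaptation. Even in cephalopods labs disagree, so check other species sets and, separately, other rules for calling ancestral editing.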